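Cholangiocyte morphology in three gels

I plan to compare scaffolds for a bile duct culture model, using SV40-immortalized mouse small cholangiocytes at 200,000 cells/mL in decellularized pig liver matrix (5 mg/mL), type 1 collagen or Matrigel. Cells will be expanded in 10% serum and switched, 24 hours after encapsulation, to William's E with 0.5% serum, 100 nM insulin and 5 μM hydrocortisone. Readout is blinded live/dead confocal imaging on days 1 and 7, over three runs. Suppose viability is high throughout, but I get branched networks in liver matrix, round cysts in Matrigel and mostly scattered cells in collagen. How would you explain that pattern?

Suppose our explanation turns out wrong despite good viability and blinded scoring. What could we have missed? We might suspect that SV40 immortalization had erased biliary identity. But the same cells went into every gel, so immortalization alone can't produce three morphologies, and cysts in Matrigel suggest that they still organize as an epithelium. It limits claims about mature function without undermining the comparison.

Working further back, we reach gel casting. The gels differ in stiffness, pore size and degradability as well as composition, and live/dead staining sees none of that. These differences could well contribute, especially in collagen, where concentration matters. They would mislead us if we credited one liver-specific molecule, but they are part of what we're comparing when we choose a scaffold.

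So we can read this as the matrix directing how living cells organize. Soft, laminin-rich Matrigel supplies a basement membrane signal all around each cluster, favouring polarization around a central lumen and hence cysts. Collagen I offers fibres to grip and migrate along, but little basement membrane signal, and 0.5% serum provides little stimulus for growth or branching, so cells survive but stay scattered. Liver matrix combines remodellable collagen fibres with other retained matrix proteins and possibly bound growth factors, letting cells extend while staying connected. That makes it the best candidate of the three for a branching model. We would call the networks duct-like until we had shown continuous lumens, apical polarity and a biliary marker such as cytokeratin 19.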